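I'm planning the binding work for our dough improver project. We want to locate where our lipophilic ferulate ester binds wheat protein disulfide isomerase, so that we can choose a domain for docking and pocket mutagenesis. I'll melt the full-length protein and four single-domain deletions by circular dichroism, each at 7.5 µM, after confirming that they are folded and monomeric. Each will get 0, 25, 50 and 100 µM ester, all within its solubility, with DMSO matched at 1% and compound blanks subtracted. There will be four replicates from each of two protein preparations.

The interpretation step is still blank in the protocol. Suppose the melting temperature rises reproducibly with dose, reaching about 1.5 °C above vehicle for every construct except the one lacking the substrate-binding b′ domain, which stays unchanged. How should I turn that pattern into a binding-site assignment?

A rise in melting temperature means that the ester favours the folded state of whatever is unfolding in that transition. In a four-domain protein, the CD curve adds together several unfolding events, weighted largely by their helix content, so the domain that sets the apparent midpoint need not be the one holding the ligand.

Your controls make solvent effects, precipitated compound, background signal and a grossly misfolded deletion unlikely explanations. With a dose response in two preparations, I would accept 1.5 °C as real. Before asking which domain holds the site, though, I would ask whether there is a specific site at all. The b′ domain grips hydrophobic parts of unfolded proteins, and you are offering it a lipophilic compound at up to 100 µM. Loose association with that surface could give a small, reproducible shift that grows with dose and vanishes with the domain. An unrelated greasy molecule might do the same.

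I would write that the pattern shows a b′-dependent interaction and assigns no site. Run a mild detergent such as CHAPS on every construct at the ester's concentrations. Detergent effects vary across proteins and labs, even in direction, so you need to measure your own background. If it mimics the ester, the melts cannot establish specificity. Then titrate the ester by surface plasmon resonance against full-length protein and the b′ deletion, which also avoids the overlapping melting transitions. Begin docking and mutagenesis only if binding saturates at about one ester per protein and depends on b′.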